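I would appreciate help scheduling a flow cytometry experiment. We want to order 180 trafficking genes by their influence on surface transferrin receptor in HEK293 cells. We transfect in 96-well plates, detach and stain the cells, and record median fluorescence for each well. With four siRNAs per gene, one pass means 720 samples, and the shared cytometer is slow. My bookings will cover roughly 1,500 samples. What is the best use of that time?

Reduce each pass to 180 samples by delivering a gene's four siRNAs together. For ranking, such a mixture can be at least as reproducible as four individual measurements averaged. Acquiring them separately would consume your bookings while leaving nothing for independent confirmation.

Use 5 nM of each siRNA and transfect on two separate days. Distribute genes randomly across plates. Take log2 of each well's fluorescence, then calculate z = (value − plate median)/(1.4826 × median absolute deviation) from the library wells. Check against nontargeting controls that most genes barely shift, since this scaling requires it. Order genes by their average z.

Reserve some time to test the format, as the evidence is limited, varies among laboratories, and may not extend to cytometry. Measure a subset as duplicate singles too, and see which format better tracks averaged siRNAs from a different company. Retain mixtures unless bootstrapping over genes clearly favors singles.

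Give the remaining sessions to new sequences against your front-runners, tested individually. Even a perfectly repeatable shift can come from silencing the wrong transcript.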